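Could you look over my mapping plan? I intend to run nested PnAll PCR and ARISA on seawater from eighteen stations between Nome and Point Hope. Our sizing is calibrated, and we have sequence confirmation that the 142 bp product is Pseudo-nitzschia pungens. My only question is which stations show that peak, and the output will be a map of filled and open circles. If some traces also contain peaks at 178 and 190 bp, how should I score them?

Your map depends on a single peak whose identity is already confirmed, so you can read it directly. In Alaskan waters this assay does commonly amplify Fragilariopsis oceanica at 190 bp, which inflates richness and shrinks species proportions when every peak is counted as Pseudo-nitzschia. You are reporting neither quantity, and a separate peak 48 bp away cannot be mistaken for yours. The other peaks therefore need no recalculation. Look at 142 bp in each trace, fill the circle where P. pungens is detected, and leave the remaining circles open.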